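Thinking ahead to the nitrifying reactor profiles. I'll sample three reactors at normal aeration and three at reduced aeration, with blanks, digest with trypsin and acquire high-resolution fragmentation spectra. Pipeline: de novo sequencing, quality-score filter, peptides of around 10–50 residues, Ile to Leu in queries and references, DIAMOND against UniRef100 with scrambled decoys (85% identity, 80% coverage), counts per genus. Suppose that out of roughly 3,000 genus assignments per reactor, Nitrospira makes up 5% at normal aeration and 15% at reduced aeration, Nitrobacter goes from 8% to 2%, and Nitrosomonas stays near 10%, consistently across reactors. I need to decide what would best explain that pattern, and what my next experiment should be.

The counts correspond to about 150 rising to 450 for Nitrospira and 240 falling to 60 for Nitrobacter, with Nitrosomonas steady near 300. De novo errors, such as swapped neighbours or equal-mass substitutions, could misassign some peptides, and scrambled decoys would not fully measure mistakes between close homologues. To create this pattern, however, errors would have to redirect hundreds of assignments according to aeration. Most errors either leave the best match unchanged or lose it altogether, and they should occur similarly in both treatments. Nitrospira and Nitrobacter are also distantly related, with very different nitrite oxidoreductases, so wholesale confusion between them is implausible.

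A more relevant limit is that peptide counts measure a share of detected protein, which reflects both abundance and expression. A changing total cannot explain opposite movements in two genera, but induction of nitrite oxidoreductase could contribute to the Nitrospira rise. It is unlikely to explain the whole reversal, and checking that ribosomal and other housekeeping peptides move in the same direction would separate the two effects.

The best explanation is that reduced aeration selects for Nitrospira over Nitrobacter, consistent with Nitrospira's generally better performance at low oxygen and low nitrite, while Nitrosomonas retains its share. The next experiment should separate oxygen from nitrite availability. Reactors with a common inoculum could be held at roughly 0.5 and 3 mg/L dissolved oxygen, each with low or supplemented nitrite, at matched ammonium loading, pH and solids retention time. Both genera should be followed by qPCR or FISH over several retention times, alongside nitrite oxidation rates across an oxygen series. Including comammox amoA would show whether the expanding Nitrospira can also oxidise ammonia. If oxygen drives the shift, Nitrospira should gain at low oxygen even with ample nitrite.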